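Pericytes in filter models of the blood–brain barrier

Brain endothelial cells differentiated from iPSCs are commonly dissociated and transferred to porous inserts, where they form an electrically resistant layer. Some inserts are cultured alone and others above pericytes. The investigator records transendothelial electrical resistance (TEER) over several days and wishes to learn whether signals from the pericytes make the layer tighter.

The answer depends heavily on the first day of culture. Always include 10 µM Y-27632 at replating, for fresh cells as well as thawed ones. Without this ROCK inhibitor, a layer can look confluent and stain normally yet develop only about half its attainable TEER. Pericytes repair the shortfall, so a simple comparison can mistake recovery for induction.

Seed a single supplemented suspension onto collagen IV/fibronectin-coated filters. Withdraw the drug from both compartments after 24 hours, and only then set the inserts above pericytes, using endothelial medium throughout. Follow duplicate filters from three or more differentiations daily for a week, multiplying blank-corrected resistance by filter area.

Because support for this effect rests on limited cell sources, check it locally by plating with and without inhibitor, each with and without pericytes. A benefit confined to the drug-free cells, ending near the treated monoculture value, signifies rescue. A rise beyond a high, sustained monoculture value is evidence of added tightening.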